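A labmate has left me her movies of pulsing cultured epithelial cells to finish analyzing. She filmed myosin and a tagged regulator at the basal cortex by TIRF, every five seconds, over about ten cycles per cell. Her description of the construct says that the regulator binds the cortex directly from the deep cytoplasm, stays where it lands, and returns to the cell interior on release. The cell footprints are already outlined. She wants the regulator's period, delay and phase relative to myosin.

My instinct is to average over each footprint, so let me think about when that fails. It fails when a protein is rearranged within the plane being filmed. Myosin phosphatase does this in fly follicle cells, where the myosin patch gains what the rest of the basal surface loses and the mean hardly moves. For such a protein I would need a small region on the patch to compare with the whole cell.

This regulator arrives from the deep cytoplasm, beyond the TIRF field, and leaves the same way without moving sideways. Each arrival adds light to the footprint, and each departure removes it. The pool being depleted is out of view, so it cannot cancel the gain. Whole-cell means are the right measurement, and I'll use her outlines.

1. I'll play the outlines over the movies to make sure they follow the cell edges.
2. For every frame, I'll extract the mean of each channel within the footprint and subtract the background.
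3. I'll correct each trace for bleaching and divide it by its own average.
4. I'll autocorrelate each trace and read the period from the first peak beyond zero lag, checking whether the regulator and myosin agree.
5. I'll calculate C(τ) = corr[myosin(t), regulator(t + τ)] and take the delay from its peak within half a period of zero. A positive value puts the regulator behind myosin, and a negative one puts it ahead.
6. I'll convert that to phase as 360° × delay / period.
7. I'll ask whether she has movies of an inert fluorophore, since contraction or focus changes could brighten both channels together. Antibody staining at different pulse stages would show whether the endogenous protein behaves like the tagged one.

Then I'll send her the three values for each cell, with their spread across cells and the frame interval.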